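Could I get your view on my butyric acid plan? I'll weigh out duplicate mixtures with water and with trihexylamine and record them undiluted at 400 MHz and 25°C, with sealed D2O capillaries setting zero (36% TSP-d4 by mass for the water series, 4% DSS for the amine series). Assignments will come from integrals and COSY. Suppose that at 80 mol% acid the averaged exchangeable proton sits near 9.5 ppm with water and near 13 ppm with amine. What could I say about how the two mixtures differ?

The obvious reading is that the exchangeable protons are, on average, more strongly hydrogen bonded with the amine. With water, a third of them come from water itself, so averaging acid near 12 ppm with water near 5 ppm gives roughly 9.6 ppm, about what you see. Trihexylamine brings no exchangeable protons, so 13 ppm lies downfield of the neat acid, which points to proton transfer and strong acid–carboxylate hydrogen bonds.

Could switching capillaries have produced the gap? TSP and DSS resonate within a few hundredths of a ppm in dilute solution. The concentrated TSP and the mixtures' different magnetic susceptibilities might move your zero by a few tenths, but you would need 3.5 ppm. Any offset would also move the butyrate methyl signal equally, so it would be visible in the spectra you are already recording.

The difference is therefore real. The water mixture behaves as largely un-ionized acid exchanging rapidly with water, while the amine mixture is consistent with strongly hydrogen-bonded acid–butyrate complexes paired with trihexylammonium.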